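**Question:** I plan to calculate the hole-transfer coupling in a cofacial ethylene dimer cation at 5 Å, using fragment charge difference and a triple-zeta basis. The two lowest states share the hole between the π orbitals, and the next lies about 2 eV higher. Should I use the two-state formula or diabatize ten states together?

**Best answer:** Keeping two states fixes the model's size beforehand, and anything wrongly excluded can distort the quantity you solve for. With charge-transfer states crowded among local excitations, this probably explains why recombination couplings can come out 30 to 100 times too large, despite the distant ground state. Reports are mixed, so such systems need checking individually.

That problem requires a third state to mix appreciably with one of your pair. Your nearest candidate is about 2 eV above both, and the molecules interact weakly at 5 Å. Use the two-state formula, with one ethylene per fragment. For your symmetric dimer, it gives half the splitting between the two states.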